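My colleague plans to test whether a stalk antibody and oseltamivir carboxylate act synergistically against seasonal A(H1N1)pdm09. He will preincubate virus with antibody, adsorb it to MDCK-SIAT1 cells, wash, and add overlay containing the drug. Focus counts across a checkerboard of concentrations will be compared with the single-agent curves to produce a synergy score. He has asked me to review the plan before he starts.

The drug stays for the whole incubation, while the antibody leaves before any focus forms. With some A(H1N1)pdm09 viruses on these cells, at least one stalk antibody does most of its work from the overlay, and washout raises its EC50 by a factor of roughly 3 to 17. His score could therefore rest on a badly understated antibody potency, and it would not describe the two agents acting together during spread.

He should keep the preincubation and put both agents in the overlay at their assigned concentrations for the full 16 to 20 h. Antibody-only wells need the same schedule. Otherwise, longer antibody exposure in the combination wells could pass for synergy. He should first remeasure each single-agent EC50 this way and center the checkerboard on those values, counting clusters of at least five infected cells throughout.

Even a convincing score would not show that antibody blocks the inoculum while drug blocks spread, because the antibody may contribute at both stages. I recommend proceeding once antibody is added to the overlay plate map.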